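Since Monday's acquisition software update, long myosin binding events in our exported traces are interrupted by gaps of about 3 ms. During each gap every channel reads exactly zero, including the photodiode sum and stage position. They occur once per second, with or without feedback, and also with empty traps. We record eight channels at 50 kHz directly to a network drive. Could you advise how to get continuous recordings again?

The updated software is most likely stalling during a once-per-second write or flush and filling the missing samples with zeros. Exact zeros on every channel point to data handling, and your rate of at most about 3 MB/s makes network latency more plausible than limited bandwidth.

Record a minute with empty traps to a local SSD. If the gaps vanish, record locally and copy files afterward. If they remain, compare the native file with the export, since an intact original means you only need to export again with the old version or another reader.

If the native file has gaps too, check whether the update reset the acquisition mode or buffers. Use continuous, hardware-timed sampling, because repeated one-second acquisitions leave a gap at each restart. Allow about ten seconds of buffer (500,000 samples per channel), read every 100 ms, and write from a separate queued loop. Failing that, roll back the update and send the developer an example file.

Verify the fix by recording a triangle wave for ten minutes. Doing this with the faulty setup also shows whether the zeros replace samples or add time. For recordings since Monday, mark gaps as missing before filtering or event detection, and repeat important lifetime measurements, since long attachments are the most likely to have been split.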